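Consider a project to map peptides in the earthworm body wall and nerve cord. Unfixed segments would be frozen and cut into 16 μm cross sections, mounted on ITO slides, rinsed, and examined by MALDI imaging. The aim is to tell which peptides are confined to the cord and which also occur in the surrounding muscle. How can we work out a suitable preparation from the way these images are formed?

A MALDI image assigns each spectrum to a position on the dried section, so it represents anatomy only as far as tissue and peptides have stayed in place. A preparation must therefore preserve structure, signal and localization.

Rinsing removes interfering material but leaves liquid that has to go. In unfixed planarian sections, removing it with nitrogen or a desiccator causes cracks. Supercritical CO₂ drying minimizes them, a judgment that so far depends on looking at 20 μm sections on silicon. Earthworm on ITO could behave differently, and how much cracks distort an image is itself uncertain.

Two explanations are possible. Evaporation creates capillary forces, which supercritical drying avoids, and this may be why it helps. Alternatively, the longer stay in solvent might stiffen the tissue, in which case a soak could suffice. The order of testing follows from this.

1. Take adjacent sections from a few earthworms, so that treatments are compared on similar anatomy.
2. Rinse them, starting with 10 s in ice-cold 150 mM ammonium acetate and moving immediately to 100% isopropanol for 30 s.
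3. Dry one set conventionally, and another the same way after a longer isopropanol soak. Photograph both before and after.
4. Apply matrix and image. If either set has intact cord and muscle with good peptide maps, use that treatment and stop.
5. If both crack, submerge newly rinsed sections in 10 ml of 100% isopropanol in a supercritical dryer.
6. Replace the solvent with bone-dry liquid CO₂, using a 90 s slow fill, a 30 s regular fill and a 4 min purge.
7. Spend 4 min above 1200 psi and 31 °C, lower the pressure slowly to 550 psi, and vent fully. Photograph, apply matrix and image.

An unbroken section could still have lost or redistributed peptides, so compare the ion maps as well as the photographs. Choose supercritical drying only if it gives fewer cracks with signals just as strong and as well localized.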